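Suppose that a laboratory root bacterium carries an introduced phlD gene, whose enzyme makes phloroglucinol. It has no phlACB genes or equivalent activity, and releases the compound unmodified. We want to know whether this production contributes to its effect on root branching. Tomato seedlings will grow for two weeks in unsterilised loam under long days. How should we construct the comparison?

An obvious choice is to remove a biosynthetic gene, although the mutant will live among organisms that might replace what it lacks. Such replacement can hide a product's role when enzymes beyond the block finish an imported intermediate. This is probably why Pseudomonas protegens can protect roots without phlD: its PhlABC enzymes convert outside phloroglucinol to the antibiotic DAPG. Testing DAPG there calls for a phlA deletion and precursor feeding.

The present strain has no such later steps. PhlD makes the very compound under study, so its removal leaves no enzyme downstream to feed.

Delete phlD in frame, confirm the loss of phloroglucinol in culture, and compare branching with the parent, mutant and complemented strain at similar colonisation. The ordinary knockout measures what this bacterium's production contributes.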